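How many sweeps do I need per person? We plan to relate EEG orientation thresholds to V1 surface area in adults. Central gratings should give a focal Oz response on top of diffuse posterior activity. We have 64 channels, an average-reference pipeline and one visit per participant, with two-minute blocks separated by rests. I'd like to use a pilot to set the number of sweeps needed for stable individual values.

Best answer: Fatigue is the usual objection to adding sweeps, but short blocks with rests should keep it manageable.

Before counting, notice that you are comparing a focal source with a baseline gathered across the entire array. Interference common to the source's neighborhood survives that comparison, and you then pay to average it away. Since random noise falls with the square root of the number of repeats, a modest handicap is expensive.

Your average reference will retain most of that diffuse posterior activity and can add muscle noise from elsewhere. The pilot may therefore call for more sweeps than you need. If you can't afford them, noisy thresholds will pull any correlation with V1 area toward zero.

So settle the reference first. For grating responses concentrated at Oz, a small occipital cluster can provide higher z-scores and more reliable orientation thresholds, because the shared noise it removes can outweigh the response it subtracts. Fix bad channels, check that the map is focal, and subtract the mean of Oz, O1, O2, POz and Iz. This is roughly a Laplacian. Take each person's single best electrode by mean z over the stronger half of the sweep.

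The gain has to be measured, so collect two repetitions in the pilot and calculate ICC(3,1) at several sweep counts under both references, bootstrapping participants for intervals. If the cluster wins as expected, budget your sweeps from its curve.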